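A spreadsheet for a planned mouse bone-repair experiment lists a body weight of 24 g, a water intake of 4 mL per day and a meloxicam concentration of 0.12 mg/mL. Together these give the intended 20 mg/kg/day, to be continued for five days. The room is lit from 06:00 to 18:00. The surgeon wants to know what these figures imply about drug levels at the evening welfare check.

Daily intake adds up every sip, whereas plasma concentration depends on how recently each was taken. Mice drink mainly in darkness, so approximate intake as stopping at 06:00.

Elimination then removes a constant fraction per hour, giving C(t) = C(0) × 0.5^(t ÷ half-life). With meloxicam's 2.3-hour half-life, twelve hours spans just over five halvings and leaves about 3%.

Suppose the morning level were ten times the estimated therapeutic minimum. It would cross that minimum after 2.3 × log2(10) hours, or before 14:00. Daytime sips soften this decline, so check actual levels at both 06:00 and 18:00. The minimum is borrowed from dogs and cats, which leaves the effect on pain uncertain.

Doubling the dose buys only one more half-life, and the planned course can already injure the gut and cause serious illness, especially in females. It follows that the drug or route must change. Ask the veterinarian about carprofen, confirm its efficacy for bone repair, and provide separate cover around surgery.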